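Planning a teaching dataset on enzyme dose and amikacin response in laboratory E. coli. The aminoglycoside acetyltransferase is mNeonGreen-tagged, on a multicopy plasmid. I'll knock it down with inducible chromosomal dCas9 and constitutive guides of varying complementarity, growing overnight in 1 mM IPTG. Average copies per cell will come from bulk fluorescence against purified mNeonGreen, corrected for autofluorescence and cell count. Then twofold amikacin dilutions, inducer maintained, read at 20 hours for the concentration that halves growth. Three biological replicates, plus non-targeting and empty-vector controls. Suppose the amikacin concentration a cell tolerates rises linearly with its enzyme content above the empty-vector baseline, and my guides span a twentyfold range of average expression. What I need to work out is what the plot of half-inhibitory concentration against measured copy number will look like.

If tolerance is a baseline plus a constant times enzyme content, averaging should preserve that line, provided that the cells in each culture are reasonably alike. So my first worry is uneven dCas9, which could leave a poorly repressed minority that takes over by 20 hours. That minority would need much more enzyme, and would have to keep it over many generations. With chromosomal dCas9, saturating IPTG maintained throughout, and repression tuned by guide complementarity, I expect a moderate spread that is reshuffled as cells divide. This could shift the slope a little, but is unlikely to erase a twentyfold range.

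Next I ask whether anything else acts differently between strains. IPTG isn't metabolised and doesn't inactivate amikacin. The burden of dCas9 and the plasmid is largely shared, and each strain is compared with its own drug-free growth. Medium salts affect amikacin uptake, and plastic may adsorb a little drug, but both are common to all wells. None should produce much curvature.

Then there is the fluorescence scale. Immature mNeonGreen goes uncounted, the tag may alter activity, and overnight cells may hold a different amount of enzyme from growing ones. Roughly proportional errors only rescale the slope. Bending the line would take something like substantial inactive aggregate in the top strains, and nothing given points to that.

I therefore expect an approximately straight, rising line on linear axes, with its intercept at the empty-vector half-inhibitory concentration and the non-targeting control at the top. The excess above baseline should span about twentyfold, while the total concentration spans less. That is at most about four twofold dilution steps, so I'll interpolate each growth curve to avoid a staircase, and expect larger absolute scatter at the high end.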